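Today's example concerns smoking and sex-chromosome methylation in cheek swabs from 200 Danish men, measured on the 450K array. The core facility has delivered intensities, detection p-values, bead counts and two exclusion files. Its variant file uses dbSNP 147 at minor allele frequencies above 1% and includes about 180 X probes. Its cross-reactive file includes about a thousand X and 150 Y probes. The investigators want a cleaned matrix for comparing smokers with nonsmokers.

Most of you would simply apply the facility's files and carry on with routine quality control. In this case, you would be right.

When would that go wrong? Some polymorphic-probe lists leave out the sex chromosomes. The Chen 2013 list does, even though its cross-reactive counterpart includes them, so someone scaling from its overall exclusion rate would imagine many X removals where there were none. But look at what we were given. Our variant file already names about 180 X probes, in line with the 150–180 expected at this threshold. The coverage is there, and we have no reason to replace the file.

So let us work through the ordinary procedure. First, check sample quality and identity, and set aside failed or mislabelled arrays.

Second, remove poorly measured probes using your usual bead-count and detection rules, for instance a detection p-value above 0.01 in more than 1% of samples. Y probes must be judged in people who carry a Y, and here that is the whole cohort, so one pass will do.

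Third, drop the probes in the variant file. That costs between 1% and 2% of the X probes. If it takes few or none from Y, that is usual.

Fourth, drop the cross-reactive probes. The facility's counts fall within the customary ranges of about 800–1,300 on X and 115–175 on Y. Some probes will fail more than one filter, so count each only once in your total.

Fifth, keep a table of removals by chromosome at each stage, and report it with the reference version and frequency threshold. As with any list, you are reporting what was flagged, which need not be every probe that a variant affects.

You can now take the retained probes through your normal normalization and compare smokers with nonsmokers as planned.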